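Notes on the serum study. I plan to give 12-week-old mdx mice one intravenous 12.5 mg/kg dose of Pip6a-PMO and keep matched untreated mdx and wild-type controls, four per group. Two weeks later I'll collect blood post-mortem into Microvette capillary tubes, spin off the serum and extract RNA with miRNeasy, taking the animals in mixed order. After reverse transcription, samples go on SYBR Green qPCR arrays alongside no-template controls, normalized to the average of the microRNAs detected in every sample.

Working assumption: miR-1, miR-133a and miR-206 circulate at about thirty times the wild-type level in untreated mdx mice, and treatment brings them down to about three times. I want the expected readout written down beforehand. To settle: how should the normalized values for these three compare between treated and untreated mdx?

Your assumed levels imply a ratio of 3 to 30, so the question is whether collection or normalization would distort it.

Post-mortem blood can haemolyse, releasing miR-451, miR-16 and other red-cell microRNAs. Your three targets are muscle-enriched, so lysis would act mainly by raising the normalizing average. Erasing a tenfold difference would require that whole average to shift tenfold, and selectively in one group. With identical collection in mixed order, some extra scatter is much more likely. Serum colour and the miR-451 to miR-23a ratio would identify a badly affected sample.

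The average also includes microRNAs that respond to treatment. As a rough illustration, if ten of a hundred detected microRNAs fell tenfold, the mean Ct would move by a third of a cycle, making your tenfold drop look about eightfold. That is modest compression, and hiding the effect would take a comparable fall across nearly the whole panel.

Write down that normalized miR-1, miR-133a and miR-206 should each be roughly tenfold lower in treated than in untreated mdx mice, or perhaps slightly less. That corresponds to a normalized Ct about 3.3 cycles higher, with treated values remaining around three times wild type.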